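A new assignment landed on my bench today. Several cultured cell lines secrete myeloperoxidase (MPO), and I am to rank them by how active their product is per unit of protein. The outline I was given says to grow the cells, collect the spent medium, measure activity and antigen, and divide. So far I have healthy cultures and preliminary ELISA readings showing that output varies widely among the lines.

Each of these ratios is the end of a history. A molecule leaves the cell and then waits for hours in liquid where cells and light are generating hydrogen peroxide. If peroxide inactivates it, it drops out of my numerator for good but stays in my denominator. Every line imposes its own losses, so I could end up ranking the cultures by damage.

The decisive move is therefore to have catalase in the medium throughout that wait. No amount of care after harvest substitutes for it. This is my plan.

1. I will condition in light-shielded complete medium, trying catalase doses around 0.5 µM, which is tolerated but not a proven optimum. I will adopt a single dose that puts every line on its specific activity plateau. My controls will be cultures lacking catalase and untransfected cells receiving it.
2. I will feed fresh catalase medium at 24-hour intervals and pool harvests identically across lines.
3. On collection, I will add 50 nM catalase and 1 mM PMSF, pellet debris, and freeze at −80°C.
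4. For dilute samples, I will mix about 7 mL with an equal volume of catalase-containing pH 7.3 buffer and adsorb onto 50 µL of SP-Sepharose. A 200 mM NaCl wash, 1 M NaCl elution, and dialysis follow.
5. I will immunocapture MPO on high-binding plates coated with polyclonal antibody at 2 µg/mL. Washing removes interfering serum and the catalase, which would otherwise destroy my assay's peroxide. TMB then goes on for 30–45 minutes.
6. I will measure antigen in other wells, as the activity reaction can damage it.
7. I will make both curves from the same purified MPO, about 4–250 ng/mL for activity and 0.5–30 ng/mL for ELISA, and report 100 × active / total.

Protected values should come close to 100%, which I need to verify because few lines have been tested. Differences that catalase erases reflect peroxide exposure, while those remaining at saturation may belong to the enzyme.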